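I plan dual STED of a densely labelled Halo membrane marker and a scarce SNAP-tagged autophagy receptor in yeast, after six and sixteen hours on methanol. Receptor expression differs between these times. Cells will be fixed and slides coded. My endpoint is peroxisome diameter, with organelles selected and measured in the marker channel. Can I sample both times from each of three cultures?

Your groups differ in a side quantity, which can create a false contrast whenever it enters the score. Silencing hairpins suffer this way when distance along a reporter makes effective ones look weak.

Your receptor may well appear as sparse dots. If you were correlating its profile with the marker's, that would probably depress r in the dimmer sample, and you would want it as confocal GFP. But the receptor channel neither selects your organelles nor contributes to their diameters, so its noise cannot change your answer.

Go ahead with both STED channels. The better-labelling tag is already on the protein that defines the membrane. Sample each culture at both times, average the diameters for each sample, and analyse the three paired differences.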